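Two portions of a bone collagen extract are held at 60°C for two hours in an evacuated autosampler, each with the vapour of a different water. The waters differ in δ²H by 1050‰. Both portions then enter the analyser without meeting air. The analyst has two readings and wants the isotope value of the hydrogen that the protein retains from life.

Most people would first borrow the published exchangeable fraction of 17–25%, perhaps halved for mild conditions. A mass balance shows how to avoid borrowing anything.

Each reading mixes a fixed pool with an exchangeable fraction f:

δtotal = (1 − f)δfixed + fδex.

The vapour sets δex = α(δwater + 1000) − 1000, where α is a stated fractionation factor. Both portions share the fixed pool, so subtracting their readings cancels it:

Δ = fα × 1050‰.

Therefore calculate f = Δ/(1050α), followed by δfixed = (δtotal − fδex)/(1 − f).

Under these online conditions, f is about 0.06, roughly 0.05–0.10. Taking α = 1, expect Δ near 60–65‰. The published range predicts about 180–260‰, and halving it still predicts 90–130‰. Those fractions come mostly from offline methods, where re-adsorbed moisture may be counted as exchangeable hydrogen, so a discount for temperature misses the difference in technique.

The moisture explanation is unproven, and findings vary among laboratories. Test the 6% expectation by measuring f for each sample, with standards in every run.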